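Dendritic cells from one mouse line's thymus test positive for an ovalbumin transgene that, in that organ, should be confined to epithelium. Routine PCR may exaggerate where the protein is made, possibly because it also detects RNA from the noncoding strand.

Similarly, an antibody spot meant to measure DNA:RNA hybrids in bacterial DNA comes out too dark, because the antibody also binds double-stranded RNA that survives routine cleanup. Each reading covers more than its name implies.

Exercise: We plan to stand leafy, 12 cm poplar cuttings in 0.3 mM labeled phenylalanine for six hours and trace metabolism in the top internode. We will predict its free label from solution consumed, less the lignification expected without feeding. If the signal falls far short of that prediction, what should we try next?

Solution: This prediction also lumps the target together with other things, and so overstates it. Label spent lower down takes the place of the unwanted RNA, and the shortfall could be wrongly blamed on the assay. Those RNAs are distinguished biochemically, but our contributors call for dissection.

Suspect the base. In Arabidopsis, native pools are uniform, yet free label is 20- to 30-fold lower past the first 2 cm, probably because of basal consumption that feeding seems to boost. Test poplar by measuring labeled and unlabeled phenylalanine in successive rinsed 2 cm lengths, assaying leaves separately. If the same drop appears, move the tracing to basal segments, pooling about ten per replicate.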